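Half an hour in phosphate-buffered saline can sharply reduce the colonies that Pseudomonas aeruginosa forms on rich agar containing triclosan, an antimicrobial it normally resists. The cells remain alive, and the reason for the undercount is unknown.

Similarly, a probiotic E. coli that blood serum kills after growth in rich broth can multiply in serum after growth in minimal medium. This too is unexplained. In both cases, a preparatory step helps to decide the outcome of a later test.

**Worked case**

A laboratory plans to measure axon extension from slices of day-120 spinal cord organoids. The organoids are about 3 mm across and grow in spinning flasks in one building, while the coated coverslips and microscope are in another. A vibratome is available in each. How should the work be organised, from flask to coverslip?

The open question is how the material spends its time before the test, since living cells may not revert when that time ends. Storage after sectioning takes the place of the saline or broth, and adhesion takes the place of survival. Poor adhesion could then be misread as poor axon growth.

The bacteria cannot tell us the direction, but brain organoids suggest it. Their slices can fail to attach to coated glass after a few days of floating, possibly through healing of the cut. For spinal tissue this remains a suspicion.

Therefore move the organoids intact, and section them at 200–250 µm on plating day, with 1–3 hours of recovery. Tolerate some central necrosis, which in brain organoids tends to fall away from a viable, sprouting ring. Before adopting any delay, compare same-day and held slices from one batch, counting those still attached at the two-day medium change.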